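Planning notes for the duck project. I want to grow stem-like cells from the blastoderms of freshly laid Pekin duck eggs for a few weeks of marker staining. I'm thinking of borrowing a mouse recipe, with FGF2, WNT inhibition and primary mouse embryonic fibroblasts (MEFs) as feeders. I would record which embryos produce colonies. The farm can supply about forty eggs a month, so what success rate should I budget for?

I should compare STO feeders with my MEFs on spare duck embryos before budgeting for any rate. In stage X Rugao yellow chicken cultures with FGF2 and WNT inhibitors, the feeder makes an enormous difference. Roughly one embryo in ten yields stem-like colonies on MEFs, and almost all do on the STO mouse line. Doubling up the inhibitors doesn't save the MEF cultures, so adjusting only the medium could waste months of eggs. The reason for the gap is unknown, and I can't assume that ducks share it, but it is a risk worth a few days' work.

Here is what I'll do.

1. I'll inactivate the feeders with mitomycin C at 10 µg/mL for two hours and freeze them. The day before dissection, I'll thaw them onto 0.1% gelatin in a 24-well plate, matching the number of live feeders per well.
2. I'll start from the chicken medium, which is avian knockout serum replacement medium plus 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. I won't go up to 10 or 20 ng/mL FGF2, since chicken cells passage worse that way.
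3. I'll dissociate and pool the area pellucida from several spare embryos, then seed one embryo's worth per well on each feeder. Pooling keeps differences between embryos from looking like a feeder effect.
4. After two to three days, I'll score stem-like colonies.

If STO is clearly ahead, I'll derive on STO. If both do well, my MEFs are adequate. If neither does, I'll go through the feeder preparation, medium, embryos and handling.

Even chicken cultures in this medium slow down and start differentiating after about six passages, so I'll schedule staining early. The first delivery goes to the comparison. Then I'll seed individual embryos on whichever feeder works and set later orders from that yield.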